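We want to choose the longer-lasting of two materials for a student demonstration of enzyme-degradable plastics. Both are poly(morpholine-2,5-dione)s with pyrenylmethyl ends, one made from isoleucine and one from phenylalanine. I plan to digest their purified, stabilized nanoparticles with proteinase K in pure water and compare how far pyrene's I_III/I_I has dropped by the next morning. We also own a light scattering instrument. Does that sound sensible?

Record the whole curve, because there will be no simple drop to compare. Intact particles of this family already read about 0.6, much like pyrene in water. Digestion lifts the ratio by around 0.06 to 0.08, after which it retreats partway. One morning reading cannot show when either sample turned.

Begin with triplicates in 2 mM NaOH and untreated triplicates, measuring fluorescence and scattering before and after 24 hours at 37 °C. Base is known to raise the phenylalanine material's ratio, whereas its effect on the isoleucine one remains to be checked.

For the digests, use roughly 6.5 µg/mL particles and 167 µg/mL proteinase K at 37 °C. Follow I(387 nm)/I(376 nm) with 339 nm excitation, reading often early on and allowing for a maximum as late as about ten hours. Tell the students that this maximum is not the finish, since roughly a third of the scattering count rate survives.

Provided the base control rises and loses counts while untreated samples hold still, choose the later-peaking material as the slower to degrade. Otherwise, choose by light scattering.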